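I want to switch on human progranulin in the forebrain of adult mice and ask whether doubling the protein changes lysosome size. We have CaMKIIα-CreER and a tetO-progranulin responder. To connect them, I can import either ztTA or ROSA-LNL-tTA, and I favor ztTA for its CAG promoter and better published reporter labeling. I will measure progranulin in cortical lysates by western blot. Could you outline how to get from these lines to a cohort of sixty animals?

Import ROSA-LNL-tTA first, and hold off on the sixty animals until the complete cross has made protein.

A Cre-to-tTA converter can perform well with a reporter and fail outright with new partners. With neuronal CreER drivers and a tetO amyloid precursor protein (APP) responder, ztTA can give no detectable transgene, whereas ROSA-LNL-tTA gives roughly two to three times endogenous APP. That evidence comes from one laboratory and one responder, and the cause is unknown. The ranking could differ for progranulin, so allow for zero expression with either line.

1. Breed about four mice in each of five groups: nontransgenic, responder only, converter plus responder, untreated heterozygous triples, and heterozygous triples to receive tamoxifen.
2. Induce at about eight weeks. A starting regimen is 180 mg/kg tamoxifen intraperitoneally for five consecutive days. Pilot its tolerability, because it can kill mice, especially older ones.
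3. Harvest cortex and hippocampus two weeks later.
4. Probe with a human-specific progranulin antibody, including a known positive lysate. This tells you whether there is any transgenic protein at all.
5. Measure total progranulin with an antibody that recognizes both species equally, using standards spanning 0.5 to 4 times endogenous. Divide each progranulin/GAPDH ratio by the nontransgenic mean ratio. A value of 1 means nothing was added, and your target is 2.
6. Judge leak from the untreated triples, since a Cre reporter may leak differently from your responder.
7. If induced triples lack human protein, check stop-cassette excision and tTA transcripts. Absent excision points to recombination, excision without transcripts points to the converter, and the presence of both points further downstream. You can also switch converters.

Expand the colony once the induced triples approach your target and the untreated triples stay near baseline.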